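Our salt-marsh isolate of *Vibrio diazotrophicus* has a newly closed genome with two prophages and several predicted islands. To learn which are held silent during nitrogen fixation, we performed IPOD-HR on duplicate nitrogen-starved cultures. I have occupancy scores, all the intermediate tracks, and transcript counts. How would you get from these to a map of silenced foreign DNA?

The standard approach calls extended high-scoring regions, but it misses silencer complexes that are depleted from the interphase. In *V. cholerae*, it returns relatively GC-rich, metabolic domains while overlooking much AT-rich foreign DNA associated with H-NS. Relaxing the cutoff cannot help.

Search the inverted track too, with newly calculated thresholds, and keep two lists. Accept a trough only if it precedes polymerase subtraction, maps uniquely, recurs in both cultures, and is poorly transcribed. Check which sign your silent islands carry, and regard any H-NS assignment as provisional until tested directly.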